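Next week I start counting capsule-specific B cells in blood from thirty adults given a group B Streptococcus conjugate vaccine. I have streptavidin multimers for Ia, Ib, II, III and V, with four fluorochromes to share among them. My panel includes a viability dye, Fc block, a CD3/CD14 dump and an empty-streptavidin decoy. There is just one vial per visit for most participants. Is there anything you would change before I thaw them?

Yes, add 10 µg/mL unlabelled anti-Siglec-9 before the multimers, initially for 15–20 minutes on ice. Some B cells seem to bind the capsules' sialic acid through Siglecs. Your dump, decoy and paired colours would let them through and inflate the counts.

Give each serotype a unique pair, leaving the sixth empty for background. Accept only cells with that pair and no other probe colour, and tally cross-reactive cells separately. The supporting evidence is modest, so first stain spare cells with and without blocking. Cross-reactive events should drop while single-serotype events remain.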